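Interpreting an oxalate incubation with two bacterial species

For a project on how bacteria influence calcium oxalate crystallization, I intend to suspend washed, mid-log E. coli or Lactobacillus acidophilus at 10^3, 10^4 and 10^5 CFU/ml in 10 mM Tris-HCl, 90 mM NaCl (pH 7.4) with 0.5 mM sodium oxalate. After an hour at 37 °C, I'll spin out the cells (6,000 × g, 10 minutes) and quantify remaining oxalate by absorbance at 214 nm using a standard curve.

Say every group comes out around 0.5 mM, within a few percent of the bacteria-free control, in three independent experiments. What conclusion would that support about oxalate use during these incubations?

It would support the conclusion that neither species appreciably depleted oxalate under these conditions, so depletion would not explain crystallization effects in comparable incubations.

That is also what the amounts predict. Each millilitre holds 500 nmol of oxalate, while 10^5 cells, even metabolizing briskly, would consume only roughly a nanomole in an hour. Material released by cells can absorb at 214 nm, but so few washed cells should release too little to mask a substantial loss. The same arithmetic means that slight uptake would go unseen, so report no detectable consumption within one hour at these densities, without extending that to whether the strains can degrade oxalate.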